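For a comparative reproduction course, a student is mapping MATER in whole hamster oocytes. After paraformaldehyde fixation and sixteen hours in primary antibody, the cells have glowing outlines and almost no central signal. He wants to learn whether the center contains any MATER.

Most people would first incubate longer, but would that help? It probably would not. Long incubations after paraformaldehyde can themselves give lattice proteins a false outline, as can overnight storage in buffer.

What should he do instead? He should fix and permeabilize fresh oocytes, then promptly apply primary for one hour at room temperature.

How can he tell whether this applies to hamsters? The evidence comes from mice and differs between labs, so he should stain half immediately and half after a night in buffer. A higher edge-to-center ratio after waiting reveals the artifact.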